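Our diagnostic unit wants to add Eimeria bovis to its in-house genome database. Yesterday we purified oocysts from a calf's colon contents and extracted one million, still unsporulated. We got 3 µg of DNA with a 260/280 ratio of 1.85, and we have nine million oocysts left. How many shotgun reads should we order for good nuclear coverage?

Please don't order any for that extract. Assuming a genome like E. tenella's, a million unsporulated oocysts contain about 0.12 µg, so your DNA is probably overwhelmingly bovine and bacterial. Absorbance cannot distinguish these sources.

Transfer the remainder to 2% potassium dichromate today and keep them moving at about 21°C until five weeks after collection. Verify that they sporulate, but don't treat that as the finish, because coverage makes most of its climb later. The overall improvement can be well over tenfold, probably through decay of contaminating DNA. Mitochondrial and apicoplast reads should stay a small minority.

Support for this timing is limited and comes from poultry material. Follow parasite nuclear copies per nanogram with weekly qPCR, and let the plateau set your date.

At that point, wash thoroughly, bleach as an extra precaution, and extract using 0.5 mm glass beads, starting at three 30-second bursts. Expect up to about 0.5 µg of parasite DNA per million oocysts. Estimate the nuclear fraction from a pilot, then calculate reads needed = target depth × genome size ÷ (trimmed read length × nuclear fraction).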